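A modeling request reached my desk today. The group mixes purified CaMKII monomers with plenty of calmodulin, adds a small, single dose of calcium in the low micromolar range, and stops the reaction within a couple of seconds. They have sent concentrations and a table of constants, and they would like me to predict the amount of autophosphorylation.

Done in a hurry, my prediction could be a hundredfold too high, or worse. That is the risk of taking four-calcium calmodulin from an equilibrium formula. The dose is shared among many molecules, and the N-lobe probably tends to lose its ions before the C-lobe fills. I cannot count on cancellation either, because barring partly filled calmodulin from the kinase costs only a factor of three or four.

I will therefore follow loading through time. Each lobe gets zero, one or two ions, every combination can bind kinase, and each bound ion leaves the free pool. Binding cycles must be thermodynamically consistent. Paired subunits will react at roughly 1 per second with four ions, and at a tenth to a twentieth of that with one filled lobe.

For a first pass, I could load each lobe's ions together and accept running some tens of percent high. Either way, fully loaded species cannot total more than a quarter of the dose. These error estimates are untested experimentally, so I will request a time course.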